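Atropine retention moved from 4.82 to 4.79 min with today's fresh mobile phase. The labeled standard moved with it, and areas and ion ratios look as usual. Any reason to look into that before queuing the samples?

No, go ahead and queue them. A 0.03 min shift is normal with fresh mobile phase and well inside the usual 0.1 min tolerance. The labeled standard moved with it, and areas and ion ratios are unchanged, so your usual bracketing QCs are enough.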